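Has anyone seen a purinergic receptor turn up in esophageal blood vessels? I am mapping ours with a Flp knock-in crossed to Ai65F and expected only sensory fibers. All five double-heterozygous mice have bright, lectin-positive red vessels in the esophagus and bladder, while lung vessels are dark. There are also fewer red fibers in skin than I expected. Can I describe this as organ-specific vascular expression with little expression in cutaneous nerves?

Examine those same organs in mice carrying only Ai65F before writing that, keeping reporter dose, staining and exposure equal. Your vessels are probably background, because this reporter can consistently label gut, bladder and tracheal vessels without Flp while sparing lung. The evidence is still slim, so check directly: drop any labeling your controls share, and consider adult or developmental expression only for what remains. For skin, test the supplying ganglia for transcript, including unlabeled neurons. A cross that works well elsewhere can miss most expressing cells there.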